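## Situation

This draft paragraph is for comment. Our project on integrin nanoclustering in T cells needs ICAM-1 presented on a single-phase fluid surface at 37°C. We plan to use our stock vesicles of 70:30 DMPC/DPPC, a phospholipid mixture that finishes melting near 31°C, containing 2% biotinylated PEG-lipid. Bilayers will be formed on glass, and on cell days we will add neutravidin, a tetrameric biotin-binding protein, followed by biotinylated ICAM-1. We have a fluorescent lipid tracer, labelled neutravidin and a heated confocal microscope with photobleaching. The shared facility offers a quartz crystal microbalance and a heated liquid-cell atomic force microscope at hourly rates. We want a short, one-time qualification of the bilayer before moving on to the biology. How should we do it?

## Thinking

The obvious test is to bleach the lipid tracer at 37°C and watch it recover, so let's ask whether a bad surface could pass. We have six degrees of margin, but that figure describes bare lipid, and the cells will meet a surface coated with protein. At roughly 0.6 square nanometres per lipid, 2% biotin gives one anchor per 30 square nanometres, about a neutravidin footprint. We could therefore be laying a dense, multivalent layer on a mixture close to freezing. Tying anchors together might favour ordered patches. I can't say that it will, but the bare melting point no longer guarantees one phase.

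Would the confocal notice? Gel islands below its resolution of about 250 nanometres could look uniform, and molecules would diffuse around them to refill a bleached spot completely. Recovery shows only that the fluid is connected. Such islands would be on the very scale of our integrin clusters. The microbalance averages over the surface, whereas the force microscope can resolve small height steps.

So I would book one heated force microscope session at 37°C. Scan fields about 3 micrometres wide on the bare bilayer, add neutravidin at the working loading for an hour, and rescan, then repeat after ICAM-1. If patches appear, reversible loss on warming would favour gel over protein clumps. Proceed only if the finished surface stays free of domains and labelled neutravidin recovers fully. Otherwise, switch to a low-melting lipid such as DOPC.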